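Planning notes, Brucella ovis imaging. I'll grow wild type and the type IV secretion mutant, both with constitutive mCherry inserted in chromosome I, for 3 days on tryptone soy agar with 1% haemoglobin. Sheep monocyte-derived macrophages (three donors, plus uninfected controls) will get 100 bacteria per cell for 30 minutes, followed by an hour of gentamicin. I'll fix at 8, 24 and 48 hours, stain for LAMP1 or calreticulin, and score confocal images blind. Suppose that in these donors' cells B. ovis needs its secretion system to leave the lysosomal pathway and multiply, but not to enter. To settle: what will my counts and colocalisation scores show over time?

Let's sketch the two strains starting from the same point. Since entry doesn't need secretion, both should begin with similar numbers inside cells, mostly in vacuoles that acquire LAMP1.

Could mCherry distort what follows? Expression has some cost, but a single chromosomal copy usually imposes a modest one, and both strains carry it. To erase our contrast, it would have to nearly abolish wild-type replication, and to create a false one it would have to harm the mutant selectively. Neither is likely. We might get slightly slower growth than with untagged parents, with the same overall pattern.

We should also ask whether every red bacterium is alive. mCherry tolerates acid and can outlast viability, so dead mutants may remain countable in lysosomes. That could turn a real decline into an apparent plateau, but it cannot mimic multiplication. It matters only if we want to quantify killing, for which we would need colony counts.

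At 8 hours, then, we expect similar infected fractions and bacteria per infected cell, with high LAMP1 and low calreticulin association for both strains, although the wild type may already be starting to diverge. By 24 hours, surviving wild-type bacteria should be losing LAMP1 and gaining calreticulin, with counts beginning to rise after any early killing. By 48 hours, we should see clearly more wild-type bacteria per infected cell, often clustered in calreticulin-positive, largely LAMP1-negative compartments. The mutant should stay mostly LAMP1-positive, with calreticulin scores near background and flat or falling counts, and its infected fraction may drop as cells clear it. Some wild-type bacteria will never escape, and donors may differ in timing, but the gap should be clearest at 48 hours.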